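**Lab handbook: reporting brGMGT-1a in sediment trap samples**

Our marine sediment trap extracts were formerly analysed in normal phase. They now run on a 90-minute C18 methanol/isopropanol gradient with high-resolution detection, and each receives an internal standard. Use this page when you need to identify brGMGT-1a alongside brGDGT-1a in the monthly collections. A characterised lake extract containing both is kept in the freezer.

1. Assign brGDGT-1a at m/z 1022.010, because it provides the time reference for each injection.
2. **Check directly after it for a split peak at m/z 1019.994, about 0.4 and 0.7 minutes later.** Then view the remaining chromatogram. Although bridging brings isoprenoid tetraethers off C18 sooner, applying that rule here would put your window ahead of brGMGT-1a.
3. Set mass windows to roughly 3 ppm, because the target's second carbon-13 isotope peak sits about 9 ppm under brGDGT-1a.
4. Require MS/MS evidence of suppressed alkyl chain loss for every assignment. Unbridged brGDGT-1b has an identical mass but easily loses a complete chain.
5. Compare the lake extract's distributions in both separation modes and log our offsets. The starting values reflect only one method, and they do not cover more highly methylated brGMGTs.
6. Combine both confirmed peaks, since their correspondence to normal-phase isomers is unknown.
7. Add the available proton, ammonium and sodium adduct areas and normalise to the internal standard. This allows comparison between months, although true compound ratios still need response factors.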